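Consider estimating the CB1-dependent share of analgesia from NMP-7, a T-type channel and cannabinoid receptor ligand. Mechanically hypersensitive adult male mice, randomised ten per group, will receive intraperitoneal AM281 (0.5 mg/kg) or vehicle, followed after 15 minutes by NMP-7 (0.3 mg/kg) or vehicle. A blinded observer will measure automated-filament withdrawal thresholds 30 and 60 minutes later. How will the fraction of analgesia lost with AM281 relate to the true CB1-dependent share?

The estimate depends first on AM281 blocking CB1 throughout testing. It is a brain-penetrant competitive antagonist with a few hundredfold selectivity over CB2, and 0.5 mg/kg is within its usual working range in mice. Testing falls 45 and 75 minutes after injection, a reasonable window, and the NMP-7 dose is small. Some residual signalling is possible: as a rough illustration, removing 80% of a true 50% share would read as 40%. That would shade the estimate downward without hiding a major contribution.

AM281 is also an inverse agonist and could lower thresholds by itself, exaggerating the apparent reversal. The design includes AM281 with vehicle, however, so any such shift can be measured and subtracted. It is likely to be small at this dose, provided thresholds remain above the instrument's floor.

Finally, CB1 signalling might interact with CB2 activation or T-type block. Strong redundancy or synergy would prevent the mechanisms from being divided into shares that sum to 100%. Nothing given suggests this, and the loss under blockade would still measure how much of the analgesia requires CB1 at this dose.

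The fraction lost should therefore approximate the true CB1-dependent share, perhaps falling slightly below it. At each time, divide the NMP-7 effect under AM281 (combination minus AM281 alone) by its effect without antagonist (NMP-7 alone minus double vehicle), and subtract that ratio from one. Unchanged analgesia would indicate little CB1 dependence, partial loss a partial contribution, and complete loss a requirement for CB1.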